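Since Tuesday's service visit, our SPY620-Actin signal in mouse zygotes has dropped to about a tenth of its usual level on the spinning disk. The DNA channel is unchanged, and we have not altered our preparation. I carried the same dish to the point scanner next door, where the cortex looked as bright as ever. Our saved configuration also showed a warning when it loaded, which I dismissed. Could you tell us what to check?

My best bet is that the service changed your actin channel's configuration, so it now loads the wrong emission filter, dichroic or laser. The bright cortex next door clears your staining, and the normal DNA channel argues against a general alignment problem.

Reload the configuration and photograph the warning, which may name a missing or renamed device. Then compare the laser, power, filters, exposure and camera settings with the metadata from a good file. SPY620 absorbs near 619 nm and emits near 636 nm, so it falls between standard channels, and a small filter change can cost most of the signal. Select the original components manually on a stained dish. If the signal returns, rebuild the channel and save it under a new name.

If everything matches, ask the facility to confirm which filter physically sits in that slot, since software labels can be wrong. Next, have them measure that laser's power at the objective. Low output suggests poor fibre coupling or a changed power calibration, assuming your DNA channel uses a different line.

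Send the engineer the warning and before-and-after images, and use the point scanner until it is fixed. Avoid compensating with more probe or longer exposures, which can harm the zygotes. Afterwards, keep a reference bead image in this exact channel to check future service visits.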